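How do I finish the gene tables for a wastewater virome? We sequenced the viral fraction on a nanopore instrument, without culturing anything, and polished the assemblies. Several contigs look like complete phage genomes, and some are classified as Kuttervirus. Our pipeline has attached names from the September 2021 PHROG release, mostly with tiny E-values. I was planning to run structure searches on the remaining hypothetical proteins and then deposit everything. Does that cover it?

Include the named proteins in those searches too. A tiny E-value shows that a protein resembles a family, but somebody may have named that family incorrectly. Searching only the hypothetical proteins would never reveal this.

Your Kuttervirus contigs may contain a good example. That release calls phrog_800 "terminase small subunit". In this genus, however, the usual small and large terminase genes sit together elsewhere. The phrog_800 gene lies among nucleotide metabolism genes, and its product matches deoxynucleoside kinase structures. It is best deposited as a putative deoxynucleoside kinase.

I would take each contig through the following:

1. Confirm the family assignments by building HHblits profiles against UniRef30 and searching PHROG. Accept probabilities of at least 80% with E-values of at most 1e-4.
2. Look for jobs that normally need one gene but appear twice. Of two small terminases, prefer the one next to the large subunit and investigate its rival.
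3. Search every profile against pdb70, keeping hits above 80% probability with E-values below 1e-3. Look at the aligned length, as one small shared domain cannot name a whole protein.
4. See which proposed function suits the pathway of the flanking genes.
5. When structure and neighbors support the same alternative, replace the name, however good the PHROG score. Note the old name, release and evidence. If they disagree or tell you nothing, mark the function uncertain.
6. Verify that related genomes have the same layout and that another gene still supplies any essential function you took away. Finding the same label in relatives adds nothing, since it may come from the same source.

Leave names that fit alone, and never reject one purely for an odd location, because phages swap genome segments. The kinase assignment is computational, so its activity, substrate and timing are unproven. It also tells you nothing about how common such errors are. Check whether a newer release has changed the entry.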